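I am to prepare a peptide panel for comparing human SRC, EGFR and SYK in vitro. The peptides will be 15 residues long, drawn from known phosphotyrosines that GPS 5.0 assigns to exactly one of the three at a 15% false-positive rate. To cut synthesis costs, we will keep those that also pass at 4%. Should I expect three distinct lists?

I am shortening ranked lists that need to stay different. That can backfire when their best entries are shared, since the unshared ones drop out first. This may explain why proteome-wide GPS tyrosine sets overlap more at 4% than at 15%, even between distant kinases, and why their cutoffs normally need choosing by measured overlap.

But a shared core has to be present before tightening can concentrate it. Each site in my pool already fails for two of the three kinases at 15%, so it must fail for them at 4% too.

I expect shorter lists with no sites in common. I'll apply 4% as planned and order the peptides.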